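After a spell in culture beside activated T cells, a natural killer cell may be wearing their badge, a protein called CD3. It picks this up by contact, and a cell sorter instructed to reject badge wearers will throw it away.

A similar confusion arises when antibody-making cells are placed in microscopic cups that catch their output. Antibody floats between cups during loading and sticks, making idle occupants appear busy. Each test detects its molecule correctly, but the molecule no longer guarantees what it is assumed to.

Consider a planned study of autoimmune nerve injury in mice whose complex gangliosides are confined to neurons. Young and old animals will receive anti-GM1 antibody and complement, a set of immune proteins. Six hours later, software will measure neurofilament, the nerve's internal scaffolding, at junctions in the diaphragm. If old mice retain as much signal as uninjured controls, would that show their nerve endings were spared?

Once again a durable molecule is speaking for something more complicated, and it may keep speaking after circumstances change. Neurofilament is the badge, and an unbroken nerve ending its rightful wearer. At this stage of the injury, the scaffolding can shatter yet remain stainable, so damaged endings could be declared spared.

Because nothing has been passed to a neighbour, preventing exchange won't help. The researchers need to judge continuity. They should set criteria on pilot tissue, then pick at least 100 junctions per mouse using only bungarotoxin, which marks the muscle side. A scorer blind to group should call each ending normal, fragmented or absent. The main outcome should be the percentage with continuous branches, with fragmented endings counted as injured.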